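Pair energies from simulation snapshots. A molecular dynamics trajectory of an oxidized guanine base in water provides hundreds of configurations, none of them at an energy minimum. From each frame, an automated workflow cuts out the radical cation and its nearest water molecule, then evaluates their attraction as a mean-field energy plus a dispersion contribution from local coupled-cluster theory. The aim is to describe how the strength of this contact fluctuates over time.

Such data arise in two stages: unrestricted Hartree–Fock (UHF) runs first, and its orbitals are made quasi-restricted for the HFLD dispersion step. Each frame therefore offers two reference energies, and a script easily collects the later one. Collect the UHF energies instead, forming the counterpoise-corrected E_UHF(pair) − ΣE_UHF(fragments) + E_disp. Only dispersion requires restriction, and UHF is generally more accurate for hydrated aromatic radical cations, whatever MP2 suggests. Log ⟨S²⟩ for pair and cation, trying restricted totals only where it deviates by roughly 0.2 or more. Distorted geometries are less well tested, so spot-check with DLPNO-CCSD(T).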